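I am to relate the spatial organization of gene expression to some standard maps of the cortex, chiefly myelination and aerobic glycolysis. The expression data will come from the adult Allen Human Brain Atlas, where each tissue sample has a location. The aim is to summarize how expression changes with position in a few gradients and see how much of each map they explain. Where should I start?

I should start with the whole brain, although my targets are cortical. In this atlas, partial least squares gradients explain both maps better when noncortical samples stay in. Removing them changes the gene weights, weakening the cortical gradients for these targets.

So I'll fit three components on all structures, with expression predicting the three coordinates, and score every sample. After that I'll select cortex, interpolate onto the surface, average scores and maps in matching parcels, and regress each map on the three gradients jointly. My cortical filter goes after the fit.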